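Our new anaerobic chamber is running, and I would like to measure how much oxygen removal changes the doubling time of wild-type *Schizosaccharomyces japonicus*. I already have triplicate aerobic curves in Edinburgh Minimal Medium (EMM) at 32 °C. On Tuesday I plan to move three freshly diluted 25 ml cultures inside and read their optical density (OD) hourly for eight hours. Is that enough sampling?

The history of the inoculum matters more than the number of readings. Freshly transferred cells still contain lipids made in air, and even the obligate aerobe *S. pombe* manages a few divisions.

Treat Tuesday as the start of a pilot at 32 °C. Your yeast grows anaerobically without sterol supplements, potentially at near-aerobic speed in EMM at 37 °C, yet EMM does not work in every laboratory. Whether temperature explains this is unknown.

Raise 30 °C aerobic overnights in EMM and yeast extract with supplements (YES). Subculture each into the same medium, purged of oxygen, inside the chamber. At the end of exponential phase, inoculate your measurement flasks. Include aerobic counterparts and anaerobic *S. pombe*, which should stall unless oxygen is present.

Follow the curves to their plateaus, fit the exponential slope μ of ln(OD) against time, and report ln(2)/μ. Should *S. japonicus* fail only in anaerobic EMM, make your comparison in YES or buffered, supplemented yeast nitrogen base, both tested alternatives.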